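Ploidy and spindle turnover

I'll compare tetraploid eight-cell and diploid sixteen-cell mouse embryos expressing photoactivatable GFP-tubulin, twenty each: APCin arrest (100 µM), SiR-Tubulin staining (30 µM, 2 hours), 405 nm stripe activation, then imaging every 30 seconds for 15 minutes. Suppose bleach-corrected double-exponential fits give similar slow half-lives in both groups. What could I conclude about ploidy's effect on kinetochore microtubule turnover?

Let's start with what we are measuring. The activated stripe fades as marked microtubules depolymerise, and we assign the slow component to kinetochore microtubules. For its half-life to tell us about ploidy, those microtubules must be free to turn over at their own rate.

Now we look at the stain. SiR-Tubulin is built on a docetaxel-derived ligand, so it can stabilise the microtubules it binds. It is much gentler than the parent drug, and at roughly 100 nM to a few hundred nanomolar we would usually expect little disturbance. But we have 30 µM for two hours, roughly a hundred times that level and thirty times even a strong 1 µM stain. Limited uptake or efflux would have to offset nearly all that excess, so substantial stabilisation is likely.

Could we argue that it cancels because both groups get the dye? That works only if it slows both by the same factor and leaves the decay measurable. Here it could push both towards the same drug-imposed rate, erasing a real difference. Our 15-minute window makes this worse. If the half-life rose to, say, 45 minutes, the slow component would lose only about a fifth of its signal, and the fitted value would depend heavily on bleach correction. The APCin arrest would also conceal the mitotic delay that might otherwise warn us.

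So we could not conclude that ploidy has no effect on turnover. Similar half-lives would most likely reflect dye-stabilised spindles in both groups. We should omit SiR-Tubulin and locate the spindle with a chromosome marker or transmitted light, or reduce it to roughly 100–300 nM and confirm that half-lives match those of dye-free embryos. With APCin exposure matched and the slow decay well resolved, we can then compare the ploidies.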